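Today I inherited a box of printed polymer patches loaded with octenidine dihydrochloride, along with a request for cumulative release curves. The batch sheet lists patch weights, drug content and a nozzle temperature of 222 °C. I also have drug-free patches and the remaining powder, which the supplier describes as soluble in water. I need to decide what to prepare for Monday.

I should begin with 2 wt% Tween 20 and size the bath for heated drug. That nozzle temperature can leave octenidine active but barely soluble in water, whatever the label says. Water alone might make a patch capable of emptying itself look sealed.

First I'll heat some powder to match processing and find its solubility in the surfactant at 37 °C. Each bath must be able to dissolve three times a patch's load. Since this effect is thinly documented, I'll run water alongside, plus culture medium, as Tween probably exaggerates wound delivery.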